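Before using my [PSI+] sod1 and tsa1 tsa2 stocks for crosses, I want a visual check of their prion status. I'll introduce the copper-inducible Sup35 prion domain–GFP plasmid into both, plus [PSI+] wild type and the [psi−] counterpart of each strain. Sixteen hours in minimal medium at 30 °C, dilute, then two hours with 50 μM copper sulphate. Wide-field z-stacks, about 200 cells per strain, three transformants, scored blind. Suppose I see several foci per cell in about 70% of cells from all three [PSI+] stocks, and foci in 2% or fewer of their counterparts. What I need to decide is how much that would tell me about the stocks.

That would be good evidence that all three stocks still carry [PSI+], enough to go ahead with the crosses. A two-hour induction mainly decorates existing Sup35 aggregates, so multiple foci appear quickly where prion seeds are present, while [psi−] cells stay diffuse.

Could oxidative damage make the GFP fusion clump in the mutants regardless of prion status? If so, their [psi−] counterparts would show it too, having the same deletions, reporter and copper exposure. At 2% or fewer, that background cannot explain 70%. The mutants also match the [PSI+] wild type. The remaining 30% need not have lost the prion, since expression varies and small aggregates escape wide-field detection.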